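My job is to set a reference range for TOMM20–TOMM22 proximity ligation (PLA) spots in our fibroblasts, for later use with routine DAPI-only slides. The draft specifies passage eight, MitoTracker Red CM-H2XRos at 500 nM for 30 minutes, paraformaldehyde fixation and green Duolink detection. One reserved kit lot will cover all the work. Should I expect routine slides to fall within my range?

Lot variation would be the obvious worry, but we'll only have one lot.

What bothers me is that the standard receives a step that the samples won't. An extra label can disturb an assay, and a disturbed standard passes its error to everything compared with it.

My reference cells alone would contain MitoTracker. The range could therefore sit too low, making ordinary slides look as though the proteins had become more closely associated.

Loading this dye before fixation can cost PLA spots. Nobody has established why, and the sparse evidence gives me no figure to add back. I'll build the range from coverslips without MitoTracker, keeping the negative controls unstained too, and count through whole cells with a common threshold. Sister coverslips, dye-loaded and processed alongside, will show mitochondrial location in single planes and give mitochondrial volume per cell. None of their counts will enter the range.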